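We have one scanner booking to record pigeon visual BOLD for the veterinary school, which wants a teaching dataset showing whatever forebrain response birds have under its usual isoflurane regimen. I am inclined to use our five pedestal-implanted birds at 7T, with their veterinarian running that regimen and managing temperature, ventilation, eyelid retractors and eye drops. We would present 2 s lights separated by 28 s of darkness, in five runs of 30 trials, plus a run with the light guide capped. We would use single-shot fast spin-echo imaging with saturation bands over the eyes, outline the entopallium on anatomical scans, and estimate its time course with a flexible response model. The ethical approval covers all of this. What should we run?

Isoflurane could weaken or even abolish the forebrain response, since it both dampens neural activity and dilates vessels. That would push me towards another anaesthetic or awake imaging if I wanted the strongest possible signal. But the school wants to see what happens under its own regimen, so a small or undetectable response still serves its purpose.

What matters, then, is whether my setup could create a false response or hide a real one. The pedestals should limit motion, the retractors and drops keep the eyes open and clear, and the veterinarian is controlling temperature and ventilation. Air spaces in the skull would trouble echo-planar imaging at 7T, but fast spin-echo largely avoids that distortion, at a cost in sensitivity I can accept. The saturation bands should suppress eye movement artefacts without affecting vision, and the capped run should expose any substantial artefact from triggering the light.

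A 2 s stimulus may give only a small signal, but 150 trials per bird allow considerable averaging, and 28 s of darkness is probably enough for recovery. An unusually shaped or delayed response should be captured by the flexible model, while outlining the entopallium anatomically keeps me from selecting noise that happens to look like activation. I cannot be sure of seeing anything, and a flat trace would mean no detectable BOLD under these conditions, which is different from neural silence. Six 15-minute runs come to 90 minutes of functional imaging per bird, which is reasonable with this level of support.

I will run the protocol as planned on all five birds, under the school's usual regimen.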